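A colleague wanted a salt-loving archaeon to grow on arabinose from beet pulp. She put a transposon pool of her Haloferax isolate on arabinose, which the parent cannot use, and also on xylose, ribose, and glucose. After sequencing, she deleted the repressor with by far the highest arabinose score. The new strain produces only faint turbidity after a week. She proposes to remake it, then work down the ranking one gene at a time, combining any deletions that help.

A mutant needs very little growth to dominate a pool whose other members cannot divide. Her faint turbidity is therefore compatible with the huge score, and the construct may be fine. A second repressor could be restricting another part of the pathway. Her proposal risks missing it, because its deletion might do nothing alone and would never be combined.

She should return to all regulators with arabinose fitness above 1 and a t-score above 4. The best partner would score strongly on xylose or ribose but not glucose, and lie beside catabolic genes whose mutants decline in the same condition. Those genes should supply steps that the first repressor's targets lack. Sugars the parent uses will give the clearest pathway map.

She should then delete that partner in-frame in both the parent and her existing mutant at once. Replicated curves of all four strains on each pentose will reveal differences in lag, rate, and final density.

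The supporting evidence is sparse and bacterial, and deletions cannot provide absent enzymes. The double is worth keeping only if it beats both singles.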